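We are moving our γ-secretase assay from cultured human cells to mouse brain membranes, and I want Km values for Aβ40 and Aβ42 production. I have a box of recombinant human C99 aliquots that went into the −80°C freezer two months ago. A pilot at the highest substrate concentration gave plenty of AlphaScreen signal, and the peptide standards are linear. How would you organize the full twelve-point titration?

Organize it around a new C99 purification, and use the protein immediately. Frozen C99, especially beyond a week, can perform well at saturation yet give scattered, lagging or stepped signals at the low concentrations that determine Km. Aβ aggregates probably bridge donor and acceptor beads, inflating the signal where product is scarce. Neither your pilot nor synthetic standards would reveal this.

1. While the purification runs, solubilize the brain membranes in freshly made 1% CHAPSO, dilute, and preincubate at 37°C for two to three hours to improve activity.
2. Elute, neutralize and quantify the C99, then start all reactions together at 0.25% CHAPSO.
3. Use an incubation chosen from a time course with these membranes. Allow for lags of roughly 10 minutes for Aβ40 and 30 for Aβ42. Read promptly, as aggregation increases with time.
4. Dilute samples to below 5 nM C99 and match the standards, because C99 competes for the N-terminal antibody. If Aβ falls below the linear range of roughly 0.25–20 nM, dilute less and calibrate at that same C99 concentration.
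5. Serially dilute real reactions, particularly the lowest titration points. Calculated Aβ multiplied by dilution factor must stay constant within replicate error. If no range passes, repeat with fresh substrate, since more wells will only repeat the bias.
6. Fit the validated rates to v = Vmax[S]/(Km + [S]). Report separate apparent Km values, because the Aβ40 share of cleavage falls as substrate rises. Consider cooperativity only if lags or steps recur with fresh C99.

The storage effect is a qualitative observation from one laboratory, so nobody can tell you how far, or in which direction, it would move your Km. Your aliquots may still serve for activity checks at saturation, but put them through step 5 before relying on them.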